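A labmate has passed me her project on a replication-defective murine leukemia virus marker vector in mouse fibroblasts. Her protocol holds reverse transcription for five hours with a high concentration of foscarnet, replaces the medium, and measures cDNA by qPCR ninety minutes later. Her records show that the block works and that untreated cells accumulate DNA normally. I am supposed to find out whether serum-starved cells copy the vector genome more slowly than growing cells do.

A quick comparison at ninety minutes could report a difference in copying speed that is really a difference in recovery from the inhibitor. Foscarnet binds reversibly, but that does not tell me how soon synthesis resumes inside a cell. After a strong nevirapine pulse, HIV-1 vector synthesis can stay depressed for hours. That evidence is slim and concerns another drug and vector, so ours may recover faster. Still, I will budget for a slow rise and find out.

First, I need three arms in each serum condition: no inhibitor, the five-hour pulse and inhibitor throughout. All get the same medium changes. The last arm tells me how much DNA appears without any release.

Next, I will collect early and late cDNA measurements at removal, at hourly intervals and the next day. The uninhibited arms also need sampling from the start of infection. A gap that eventually closes would indicate delay, whereas a lasting gap would suggest that some particles never resume. I must allow for cell division when reading that last point.

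Then comes the comparison that matters most. Within each serum condition, is the rise after removal as steep as the initial uninhibited rise? I will express each product against a single untreated reference, because separate scaling would conceal a poor yield.

If recovery is weak, I will change concentration, hold time and washing one at a time. Better results with washing would implicate leftover drug, and worse results with longer holds would suggest that particles are losing competence.

Any model I fit gets a separate residual plot for the period after removal. A decay term may be insufficient, so I will consider a lag or a nonrecovering fraction and validate it on another hold time.

I will keep her ninety-minute design only if both conditions restart promptly. Marker-positive cells counted days later cannot settle that. Failing a prompt restart, I will compare the uninhibited time courses.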